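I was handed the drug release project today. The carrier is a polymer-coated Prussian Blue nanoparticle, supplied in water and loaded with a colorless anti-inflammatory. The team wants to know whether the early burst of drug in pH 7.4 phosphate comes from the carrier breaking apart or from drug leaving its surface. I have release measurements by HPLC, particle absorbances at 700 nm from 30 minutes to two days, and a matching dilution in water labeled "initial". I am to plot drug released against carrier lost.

Everything on my carrier axis depends on what I call 100%, and the "initial" tube cannot serve. Prussian Blue has a different spectrum at pH 7.4 than in mildly acidic water. The band slides to shorter wavelengths and shrinks by something like 20% in seconds, and acid brings it back. If I divide by the water value, I will create an apparent burst of carrier loss just where the drug burst occurs, and I could blame erosion for release from intact particles.

Could I use the 30-minute point? That would erase any real breakdown in the very period we care about. Nor can I simply allow for 20%, since that estimate rests on a single formulation. I need a fresh run.

First, I will bring the phosphate to the release temperature and zero the instrument on it. Then I will add stock to that buffer, mix, and read each replicate inside a minute. That number becomes its own reference. I can keep 700 nm as long as I use it throughout.

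I will read repeatedly for a few minutes, expecting only a slow decline. If it is steep, I will extrapolate to the moment of mixing. After that I will pair each absorbance with an HPLC sample and confirm that the pH has held.

Using blank-corrected values, carrier lost in percent is 100 × [1 − A(buffer, t) / A(buffer, 0)].

To check the explanation for our particles, I will return a freshly mixed aliquot to the stock's pH, correct for the added volume, and watch for cloudiness. A restored spectrum would support reversibility, while a shortfall would suggest real loss.

Then I can make the plot. Drug appearing while the carrier signal holds would argue against bulk erosion. Drug release and carrier loss rising together would be consistent with erosion, though it would not prove it.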